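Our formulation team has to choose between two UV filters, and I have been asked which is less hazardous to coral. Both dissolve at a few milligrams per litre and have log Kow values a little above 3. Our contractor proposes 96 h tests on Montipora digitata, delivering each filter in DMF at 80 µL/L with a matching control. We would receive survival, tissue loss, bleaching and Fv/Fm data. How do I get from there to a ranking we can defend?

The standard approach is to rank effect concentrations once the solvent control passes, but that control can pass while its corals are stressed. Below the accepted 100 µL/L ceiling, DMF can cause this species to expel its digestive threads, the mesenterial filaments, within four days. The measurements on offer may register nothing even at around fifteen times the ceiling. You would not know whether DMF had influenced either filter's result, so request solvent-free dosing as follows.

1. Stir an excess of each filter in seawater for 48 h or longer, using glass vessels at test temperature.
2. Allow at least an hour of settling, and draw off the middle 80% by glass pipette without picking up solids.
3. Treat this saturated stock as the maximum dose. Set seawater dilutions from a pilot, since bleaching may begin hundreds of times below lethal levels.
4. House six fragments individually per group. Include seawater controls and a bleaching positive control of 38 µg/L nominal copper.
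5. Transfer fragments to new solutions at 48 h. Analyse new and used water, renewing more frequently if over 20% is lost.
6. Compute 100 × measured/nominal, and use mean measured concentrations outside 80–120%. Unequal recoveries could otherwise reverse your ranking.
7. Measure bleaching as greyscale brightness gain in standardized photographs, scaled across the experiment as 100 × (value − minimum)/(maximum − minimum).
8. Check negative controls against the proposed limits of no deaths, at most one fragment losing tissue, starting Fv/Fm of at least 0.45, and scaled bleaching no higher than 30%.
9. Rank each filter by its bleaching EC50 or LC50, whichever is lower, allowing for uncertainty.

Should DMF prove essential, specify a uniform dose of about 6 µL/L or less. Support for that figure is limited to one clone, so have filament ejection and deep polyp retraction scored by stereomicroscope. If either is commoner in solvent than seawater controls, the ranking may be confounded and the solvent should be cut.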